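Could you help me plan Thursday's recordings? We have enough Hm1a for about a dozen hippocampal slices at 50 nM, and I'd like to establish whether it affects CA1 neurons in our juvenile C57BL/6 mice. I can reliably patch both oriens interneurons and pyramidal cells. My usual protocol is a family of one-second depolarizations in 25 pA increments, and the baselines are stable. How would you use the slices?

I would spend them on synaptically evoked spikes, since firing rates during long depolarizations can conceal this drug's action. Keep cells near −60 mV without blockers. Set Schaffer collateral shocks so that roughly five of ten, delivered at 1 Hz, trigger a spike. There, a small voltage shift turns failures into successes. Add Hm1a, retest at the identical strength, and compare the group's probability change with time-matched vehicle. Record both cell types as likely responders, because intact inhibition should not prevent an increase in your pyramidal cells.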